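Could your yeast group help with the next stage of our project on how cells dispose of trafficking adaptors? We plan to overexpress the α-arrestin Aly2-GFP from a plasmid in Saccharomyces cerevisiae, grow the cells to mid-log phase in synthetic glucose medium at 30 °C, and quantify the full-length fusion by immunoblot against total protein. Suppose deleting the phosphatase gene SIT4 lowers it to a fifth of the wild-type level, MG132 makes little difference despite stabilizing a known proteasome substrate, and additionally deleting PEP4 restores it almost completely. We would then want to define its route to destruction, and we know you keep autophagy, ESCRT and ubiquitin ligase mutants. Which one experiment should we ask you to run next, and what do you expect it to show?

All the proposed measurements concern how much Aly2 there is, and none shows where it goes. What would direct destruction in the vacuole require? Most of an overexpressed cytosolic protein would have to cross a membrane in growing cells, where bulk autophagy is low. Selective uptake could do it, but we have no independent sign of that.

There is another way to get the same numbers. Losing Sit4 disturbs nutrient signaling, and losing Pep4 disturbs nutrient recycling. The second defect might offset the first, so that Aly2 is never marked for destruction. I cannot establish that mechanism from these facts, but neither strong rescue nor the MG132 result excludes it. Rescue by one of our sorting mutants would carry the same ambiguity.

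GFP offers a direct test, because it survives vacuolar proteolysis fairly well. Heavy delivery should light up the lumen in sit4Δ cells, and intact fusion should pile up there in the double mutant.

I would ask for microscopy of those two strains and their SIT4 counterparts, stained with CMAC, using a known vacuolar GFP cargo as the positive control. With modest confidence, I expect dark vacuoles and restored cytoplasmic fluorescence in the double mutant. You would then report Pep4-dependent loss, possibly indirect, and leave the route open.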